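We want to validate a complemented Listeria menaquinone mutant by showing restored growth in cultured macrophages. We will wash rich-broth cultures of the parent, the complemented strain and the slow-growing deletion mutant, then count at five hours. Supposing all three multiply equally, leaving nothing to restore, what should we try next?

Look at the culture preceding your short assay, because cells do not shed their nutritional history on transfer. A cancer line kept in low serum can, for unknown reasons, fail to form colonies even after full serum returns.

Your broth would push the other way. It probably loads the mutant with recyclable menaquinone, making the restored gene seem irrelevant.

A mutant that is slow in broth can still have enough cofactor for hours inside macrophages. Repeat after growing all three strains overnight in defined medium with about 25 ng/ml menaquinone, adjusted to limit the mutant's yield without harming viability. Include amply supplied cultures, and test each with and without menaquinone added back. The depleted mutant should now fall behind, while either the gene or the supplement should restore growth.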